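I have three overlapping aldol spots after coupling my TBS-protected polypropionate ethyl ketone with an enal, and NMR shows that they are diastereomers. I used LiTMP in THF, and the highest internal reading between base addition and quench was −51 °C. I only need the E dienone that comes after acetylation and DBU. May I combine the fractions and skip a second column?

Yes, combine them. Substantial Z product becomes a concern when this type of enolate warms above −30 °C, but yours stayed well below that.

Treat the pool with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Then stir the purified acetates with DBU (35 equivalents) in THF overnight at room temperature, quenching each reaction with pH 7 buffer. Expect high E selectivity. Before the final purification, take your usual crude NMR spectrum, in which the E β-vinyl proton should appear near δ 7.0.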